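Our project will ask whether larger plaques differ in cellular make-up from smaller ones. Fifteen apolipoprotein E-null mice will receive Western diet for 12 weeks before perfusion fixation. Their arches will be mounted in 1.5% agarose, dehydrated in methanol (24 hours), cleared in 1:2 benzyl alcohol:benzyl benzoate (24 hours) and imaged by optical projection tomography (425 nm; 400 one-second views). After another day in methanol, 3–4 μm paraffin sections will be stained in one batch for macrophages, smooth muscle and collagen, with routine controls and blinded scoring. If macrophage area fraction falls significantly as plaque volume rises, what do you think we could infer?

You could infer that, in these mice after 12 weeks of Western diet, larger plaques are proportionally poorer in macrophages, so composition does vary with size. That would fit progression from foam-cell-rich lesions towards plaques containing more smooth muscle, collagen and necrotic core.

The step that invites a second look is clearing and imaging the arches before staining them. To create this correlation, it would have to suppress macrophage staining more in large plaques than in small ones, and there is little reason to expect that. The tissue is already fixed, and methanol and the clearing mixture treat it much as the alcohols and xylene of routine paraffin processing do. They extract lipid, which paraffin embedding removes anyway, while largely preserving protein antigens and collagen. Illumination amounts to under seven minutes of violet light, which these proteins absorb weakly. Every arch gets the same treatment, and staining thin sections in one batch gives large and small plaques equal access to reagents. The workflow should support the comparison well.

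The smooth muscle and collagen stains will help show what occupies the remaining area. A falling macrophage fraction need not mean fewer macrophages in total, because other components may simply expand faster. With one time point, the result describes an association with size, and progression remains its likely interpretation. Report the slope and its confidence interval, treating the mouse as the independent unit.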